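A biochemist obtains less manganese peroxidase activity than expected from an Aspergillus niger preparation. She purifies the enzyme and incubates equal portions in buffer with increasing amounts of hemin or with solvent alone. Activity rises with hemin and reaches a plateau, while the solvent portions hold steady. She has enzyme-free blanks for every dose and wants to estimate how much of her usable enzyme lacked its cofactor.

Write the blank-corrected activity as A = kEf, where k is the activity per heme-loaded molecule, E is the amount of usable enzyme, and f is the fraction loaded. At constant k, a treatment changes activity by A₁/A₀ = (E₁/E₀)(f₁/f₀).

That ratio is ambiguous when hemoglobin is fed to growing cultures, because its protein may change how much enzyme accumulates. Soy protein or skim milk at 5–7.5 g/L can give the same boost without heme, even in ΔprtT hosts, and an albumin control can largely miss it. Culture results vary between laboratories, so anyone feeding cultures should compare those proteins with fresh hemin.

Here, however, hemin was added to equal portions of purified enzyme. Nothing is being secreted, no protein was added, and the controls are stable. Thus E₁ = E₀, and the usual reconstitution calculation applies.

At the plateau, take f₁ = 1, which gives f₀ = A₀/A₁. She should subtract each dose's blank, since hemin can contribute background, and report 1 − A₀/A₁ as the fraction that lacked heme. A doubling would mean half. This estimate excludes molecules too damaged to reactivate.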